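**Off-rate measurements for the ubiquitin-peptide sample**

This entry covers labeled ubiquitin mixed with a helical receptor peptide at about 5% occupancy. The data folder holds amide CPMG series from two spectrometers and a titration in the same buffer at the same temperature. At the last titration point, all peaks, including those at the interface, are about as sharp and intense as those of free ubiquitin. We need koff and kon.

Use the ordinary two-state fit, with equal R2 values and a floating bound population, pB. That model inflates Kd when exchange among bound conformations raises the bound R2, which shows up as weak interface peaks near saturation. Here those peaks are sharp, so the assumption is reasonable.

1. Fit both fields together, sharing kex and pB, because all residues report on one binding event. Use one |Δω| in ppm per residue and one R2 per residue and field.

2. Compare |Δω| with the titration shifts to confirm that the dispersion reflects binding.

3. Calculate Kd = (1 − pB)(L/pB − P), where P and L are total protein and peptide. Compare it with the titration value as a routine check, since shifts alone do not test the population.

4. With the two estimates in agreement, report koff = (1 − pB)kex and kon = koff/Kd. Separate bound R2 values would add parameters that nothing in these spectra calls for.

5. Carry the concentration uncertainties through the calculation, because they affect Kd and therefore kon.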